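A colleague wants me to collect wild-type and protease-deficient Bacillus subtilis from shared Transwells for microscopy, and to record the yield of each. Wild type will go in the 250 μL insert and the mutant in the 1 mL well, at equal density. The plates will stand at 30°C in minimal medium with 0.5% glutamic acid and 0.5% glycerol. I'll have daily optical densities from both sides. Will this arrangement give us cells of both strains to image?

Four fifths of the starting cells will make no protease, so I should think about what they will eat. When Bacillus has to digest albumin to get nitrogen, that many non-producers can keep both strains from growing measurably for nine days. For such a job I would give the wild type the large well. I would also check ratios in our own hands, since results with enzyme-sharing mixtures differ between labs.

Our medium, however, contains glutamic acid and glycerol. Both strains take those up directly, and neither has to wait for a secreted enzyme. On these nutrients either placement works, and the mutant's share does not reduce yield. The ordinary procedure is the right one.

1. I'll make the medium as specified, wash both precultures into it and match their densities, so that the starting point is the same across plates.
2. I'll load 1 mL of mutant into each well and 250 μL of wild type into each insert, using independent precultures as replicates.
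3. I'll include uninoculated medium as a blank and sterility check, along with each strain alone as a routine growth reference.
4. I'll incubate at 30°C in a humid box, since evaporation would distort the readings, particularly in the small inserts.
5. I'll resuspend each compartment gently before its daily reading, keeping samples small and using fresh tips to avoid carrying cells across the membrane.
6. I'll subtract the blank, record density and volume for each side, and harvest for microscopy at the growth stage my colleague wants. Any comparison of total yield will allow for the fourfold difference in volume.

Reversing the compartments or adding a ratio series would use up plates without helping this job. I'll tell my colleague to expect both strains to grow, and set it up as requested.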